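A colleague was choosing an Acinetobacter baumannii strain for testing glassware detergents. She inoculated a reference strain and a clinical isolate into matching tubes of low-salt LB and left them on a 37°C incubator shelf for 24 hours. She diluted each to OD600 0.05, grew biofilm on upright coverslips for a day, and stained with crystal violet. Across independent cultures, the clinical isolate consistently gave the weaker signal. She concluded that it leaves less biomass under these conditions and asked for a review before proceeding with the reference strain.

Her conclusion is sound. When this species gives thin biofilm, the first thing to review is how the starter was grown. A shaken starter yields much less biofilm on glass at 24 hours than a static one, even after both are diluted to the same OD. Had the clinical isolate come from a shaker and the reference strain from a shelf, handling could have passed for a strain difference.

Here, both starters stood on the shelf, in the same medium and kind of tube, for the same time. Agitation cannot explain the gap, and there is no reason to regrow them.

She should finish the analysis as usual by subtracting the reading of a stained, cell-free coverslip and reporting each strain's mean and scatter. It is quite possible for a reference strain to outperform a clinical isolate, although her ranking applies only to stained biomass under these conditions. She can go ahead with the reference strain for the detergent work, preparing its starters exactly as before.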